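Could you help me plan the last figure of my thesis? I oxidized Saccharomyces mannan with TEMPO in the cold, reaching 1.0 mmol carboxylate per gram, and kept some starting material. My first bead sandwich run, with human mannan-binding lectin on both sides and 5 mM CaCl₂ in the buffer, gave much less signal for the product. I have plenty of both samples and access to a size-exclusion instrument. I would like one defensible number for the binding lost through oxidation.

Build the figure around how the gap changes with calcium. A number taken only at 5 mM may overstate the loss, because oxidized mannan can regain some signal at 30 mM and above while native mannan is unaffected. Expect incomplete recovery. Your top dose of 100 ng/mL will contain merely 0.1 µM carboxylate, but ruling out calcium depletion does not rule out local ion binding, screening or changes in chain shape.

**Set up the buffers.** Supplement 20 mM Tris, 150 mM NaCl and 0.1% Tween-20 (pH 7.4) with 5, 30 or 100 mM CaCl₂. Prepare matching wash and detection solutions for each.

**Collect the curves.** Serially halve both samples from 100 ng/mL under every condition. Native mannan can saturate at roughly 3 ng/mL, so go far lower. Each condition needs a blank and a control showing that binding vanishes with more EDTA than calcium.

**Extract your number.** At a shared, unsaturated signal after blank subtraction, take R as product concentration over native concentration. Plot R against calcium. A decline without movement of the native curve means that some of the loss depends on the buffer. Quote R at the first level on the plateau, adding concentrations if you cannot see one, and display the entire plot. That value represents the loss calcium cannot repair.

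**Check the salt effect.** CaCl₂ contributes three times its molarity to ionic strength, so set 30 mM calcium against 5 mM with another 75 mM NaCl. Matching recovery would favour general screening. Whether the effect is specific to calcium is still unknown.

**Interpret the remainder.** Use light scattering with your size-exclusion run before proposing fragmentation, since a changed elution profile need not mean shorter chains. Add other degrees of oxidation if you can. State that R reflects capture and detection together, rather than affinity per residue. High calcium is diagnostic, so any claim about blood also needs measurements near 1.2 mM free calcium.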